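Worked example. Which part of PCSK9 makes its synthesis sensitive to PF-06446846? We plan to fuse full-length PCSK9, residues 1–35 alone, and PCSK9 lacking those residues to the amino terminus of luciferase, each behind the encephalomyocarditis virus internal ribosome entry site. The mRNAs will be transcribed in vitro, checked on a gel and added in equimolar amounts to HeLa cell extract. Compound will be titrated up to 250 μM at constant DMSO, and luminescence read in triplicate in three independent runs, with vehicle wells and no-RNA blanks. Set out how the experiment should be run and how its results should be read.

The readout depends on both luciferase activity and the extract's translation machinery, and 250 μM compound could conceivably suppress either. However, all three constructs share the reporter, entry site and extract, so general suppression would lower all three signals. It could not explain inhibition that tracks residues 1–35, and the deletion construct already supplies that comparison.

Run the constructs side by side with the same extract batch and dilution series, reading while signal is still accumulating linearly. Subtract the no-RNA blanks and express each signal as a percentage of that construct's own vehicle value, since the fusions may differ in brightness. Average the triplicates, fit each run separately, and compare potency and maximal inhibition across the three runs.

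If the full-length and 1–35 fusions are similarly inhibited while the deletion is largely spared, residues 1–35 are necessary and sufficient for sensitivity. If the deletion responds and the short fusion does not, the determinant lies further along. A shared decline at the highest doses is nonspecific background, and separation between the curves locates the sensitive sequence.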